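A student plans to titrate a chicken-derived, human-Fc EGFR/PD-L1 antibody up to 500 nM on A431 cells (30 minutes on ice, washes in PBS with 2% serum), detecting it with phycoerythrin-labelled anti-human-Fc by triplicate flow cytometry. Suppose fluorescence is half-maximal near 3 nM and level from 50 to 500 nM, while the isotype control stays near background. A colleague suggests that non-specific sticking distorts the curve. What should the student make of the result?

I ask what sticking would do to this curve. Non-specific binding generally keeps rising with concentration, so if it contributed appreciably at 50 nM, it should contribute roughly ten times as much at 500 nM. The signal is level across that range, and the isotype stays near background. An isotype cannot exclude stickiness peculiar to this antibody's variable regions, but the plateau argues against that too. Any contribution near 3 nM should be negligible.

I would be more careful about treating the midpoint as an intrinsic affinity. Bivalent binding, a short incubation and antibody depletion can all shift it. Roughly 100,000 A431 cells with a million or two EGFR molecules each in 100 µl supply about 2 to 3 nM sites, so the midpoint could depend on cell number. That qualifies the number without undermining the evidence for saturable binding.

I would have the student accept the curve as specific, saturable cell binding with an apparent EC50 of about 3 nM under these conditions, since the data do not support the colleague's concern. The signal probably reflects mainly EGFR, which greatly outnumbers PD-L1 on A431 cells, so it does not by itself establish binding to each target.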